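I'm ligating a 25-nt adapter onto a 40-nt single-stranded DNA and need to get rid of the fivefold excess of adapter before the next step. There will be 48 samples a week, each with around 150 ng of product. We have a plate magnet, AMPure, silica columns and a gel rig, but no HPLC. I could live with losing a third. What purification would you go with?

I would use AMPure with added isopropanol on your plate magnet. At 7.5% PEG and about 38% isopropanol, most of a 65-nt product binds while nearly all of a 25-nt adapter stays in solution. AMPure alone and ordinary silica columns will not separate them cleanly.

1. To 50 µl of sample, add 77 µl of beads (assuming 20% PEG) and 78 µl of isopropanol, measuring carefully.
2. Bind for 10 minutes, wash twice on the magnet with 85% ethanol, dry briefly and elute.

Bead formulation, splints and PEG in the ligation buffer can shift the cutoff. First try spare reactions at 35%, 38% and 41%, holding final PEG constant, and check on a gel. Lower favours purity and higher favours yield.

Some unligated 40-mer will carry over. If that matters, use denaturing PAGE in two batches of 24, typically recovering 60 to 80%:

1. Heat with an equal volume of formamide/EDTA buffer at 95 °C for 3 minutes and chill.
2. Flush the wells and run a 10% TBE-urea gel at 180 V, using alternate lanes, until the bromophenol blue nears the bottom.
3. Stain with SYBR Gold and cut out the 65-nt band under blue light.
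4. Crush and rotate overnight in 400 µl of 0.3 M sodium acetate with 1 mM EDTA.
5. Spin-filter, add 15 µg of GlycoBlue and 1 ml of ethanol, and chill for an hour. Spin cold at full speed for 30 minutes, wash with 80% ethanol and resuspend.

If the adapter has a 5′ phosphate and the product's 5′ end can be blocked, a 5′ exonuclease such as RecJf can instead digest the excess in a plate. A preadenylated adapter needs deadenylase too. Check on a gel that the product survives.

If the 40-mer can carry a biotin on its free end, you can also capture it on streptavidin beads and wash the adapter away, provided the next step tolerates unligated 40-mer and works on beads.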